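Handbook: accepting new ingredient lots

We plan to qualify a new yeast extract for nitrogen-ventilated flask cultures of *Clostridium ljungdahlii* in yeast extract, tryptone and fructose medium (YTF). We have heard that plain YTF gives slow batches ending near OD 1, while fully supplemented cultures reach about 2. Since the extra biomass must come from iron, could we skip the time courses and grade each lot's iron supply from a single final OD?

An iron shortage shows in the course of the batch: metabolic rate levels off while fructose remains, even though all the sugar is eventually used. Iron is the cause of that plateau in standard YTF. It is only the likely cause of the extra biomass, so one final OD cannot grade a lot.

1. Split one actively growing preculture among four flasks of the new medium, so that inoculum history cannot explain a difference.
2. Give two flasks 20 µM iron(II), as 8 mg/L ammonium iron(II) sulfate hexahydrate. For DSM 13528 on 5 g/L fructose at 37°C without pH control, this removes the plateau and roughly halves batch time.
3. Follow CO₂ transfer rate, OD, pH and fructose to completion, because an endpoint hides lost time.
4. If the supplemented pair finishes earlier or grows denser, confirm with iron(II) chloride, which separates iron from ammonium and sulfate.
5. If nothing changes and the plateau persists, test buffering, product inhibition and other nutrients, since iron alone is not the limit.

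Accept the lot for use with iron when its rate climbs until the fructose runs out.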